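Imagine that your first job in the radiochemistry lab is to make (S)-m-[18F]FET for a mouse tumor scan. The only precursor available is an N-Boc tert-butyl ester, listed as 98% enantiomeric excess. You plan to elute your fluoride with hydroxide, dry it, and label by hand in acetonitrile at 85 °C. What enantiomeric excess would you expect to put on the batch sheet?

Expect something near 80, because this labeling costs about 20 points, probably through base removing the alpha proton. An N-trityl tert-butyl ester would be your best bet, but today you have Boc. So rinse your carbonate QMA cartridge with water, trap the fluoride, wash with dry methanol, and elute with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol. That roughly halves the loss.

Now check that chiral HPLC separates a racemic standard, and measure 100 × (S − R)/(S + R) for precursor and product. Write the measured product value on the sheet.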